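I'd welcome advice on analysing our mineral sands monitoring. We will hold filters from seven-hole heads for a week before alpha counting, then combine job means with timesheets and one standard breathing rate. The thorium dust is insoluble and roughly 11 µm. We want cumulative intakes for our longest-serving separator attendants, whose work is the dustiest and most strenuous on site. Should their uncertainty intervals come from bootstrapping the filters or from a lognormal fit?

Short-lived radon and thoron products are the usual concern, but your week's delay lets those collected from the air decay.

Both calculations, however, would judge a surrogate by its agreement with itself. Scatter within a dataset says nothing about an error common to all of it, or about differences averaged away beforehand. With coarse dust escaping collection and attendants breathing hard, either interval could lie wholly below a person's real intake.

You need an independent measurement on those attendants before choosing the statistics. Urine or lung results in mineral sands workers can imply roughly three to four times the air estimate. Sampling shortcomings are probably involved, although the ratio is too model-dependent to apply as an adjustment.

Verify the head's efficiency at 11 µm and the attendants' breathing rate, and review their grouping if its geometric standard deviation reaches 2.5. Where signals should be detectable, obtain repeated 24-hour urines, corrected against unexposed controls. Add lung counts if feasible, because they depend much less on the assumed dissolution rate. Report the modelled intakes beside the air estimates for matching years.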